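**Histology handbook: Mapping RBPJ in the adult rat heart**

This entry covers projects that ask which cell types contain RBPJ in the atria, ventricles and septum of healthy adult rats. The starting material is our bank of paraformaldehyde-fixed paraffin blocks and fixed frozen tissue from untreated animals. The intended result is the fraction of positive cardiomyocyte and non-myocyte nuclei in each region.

1. **Select an antibody against total RBPJ.** Cell Signaling's rabbit monoclonal D10A4, also sold as anti-RBPSUH, is one choice. Clone T6709 reflects Notch activation in tissue and barely stains resting adult mouse heart, although the protein is there. A map made with it could omit most RBPJ-containing cells, and amplification is no dependable remedy.

2. **Verify the choice in rat.** The evidence is qualitative, comes mostly from chromogenic mouse heart staining, and is inconsistent across laboratories. Confirm species reactivity and compare the clones on neighboring sections, with injured heart as a positive control for T6709. Include secondary-only slides, since T6709 is a rat antibody and anti-rat secondaries can bind endogenous immunoglobulin.

3. **Plan the counterstains.** Mouse anti-α-actinin, wheat germ agglutinin and DAPI help assign each nucleus to a cell. Rabbit anti-PCM1 shares a host with D10A4, so it needs direct conjugation or validated sequential staining.

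4. **Heat paraffin sections in pH 9 retrieval buffer.** Fixation can mask epitopes. Try fixed cryosections with and without retrieval, because their requirements may differ.

5. **Block with 5% BSA, then apply primaries overnight at 4°C.** Blocking limits nonspecific binding. Begin with anti-RBPJ at 1:300 and move toward 1:2,000 if amplifying, to keep background down.

6. **Add fluorescent or peroxidase secondaries for one hour at room temperature.** Look for distinct nuclei and faint cytoplasm. If healthy tissue is blank, confirm the clone first, since detection may be working properly.

7. **Settle the conditions against a genetic negative where possible.** Cardiomyocyte-specific knockout mouse sections can support specificity, and their non-myocytes should stay positive. Keep the condition that best distinguishes their cardiomyocyte nuclei from those of control mice. Protein loss equals 1 − (positive fraction in knockouts ÷ positive fraction in controls).

8. **Score every rat region under the same conditions.** This keeps the positive fractions comparable across the map.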